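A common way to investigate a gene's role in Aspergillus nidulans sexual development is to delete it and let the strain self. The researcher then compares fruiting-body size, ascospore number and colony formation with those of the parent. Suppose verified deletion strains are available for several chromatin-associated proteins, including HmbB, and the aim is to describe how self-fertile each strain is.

Grow every strain on deep, unsealed agar, at 40–45 mL per 9 cm dish, as well as on taped and ordinary-depth unsealed plates, before judging its fertility.

**Question 1. Why are taped plates with a healthy control insufficient?**

Restricting oxygen more strongly does not benefit every genotype. Strains lacking hmbB produce some normal-sized cleistothecia on deep, unsealed plates, but minute, almost sporeless ones under the other two conditions. Yield can thus be underestimated by a factor of hundreds while wild type fruits well. Preferences differ, however: hmbA deletions need sealing to distribute their cleistothecia normally, and stay nearly barren even then.

**Question 2. How should the cultures be grown and timed?**

Use complete medium, ideally with minimal medium alongside, and match each mutant's veA background to its control. Leave space around colonies. Incubate at 37 °C without light, keeping unsealed dishes lidded and out of airtight containers. Monitor drying, and harvest different plates at two, four and six weeks.

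An hmbB deletion needs four to six weeks to build up tens of thousands of spores per body. Meanwhile, its already low viability, about 1% at two weeks, fades to nothing. Four weeks balances yield against survival.

**Question 3. How should fertility be scored and reported?**

Examine the periphery, where the occasional full-sized hmbB bodies develop. Treat large and miniature bodies as separate classes and give their frequencies. Measure ten or more cleaned bodies, crush them one by one, and count spores microscopically without including reddish granules. Plate upwards of 100,000 mutant spores, combining bodies as required. Percentage viability is 100 × colonies / ascospores plated. Wild type should reach about 180–300 µm, 100,000 to a million spores and 30% viability.

Always specify volume, closure, age and position. These expectations have a narrow evidence base and oxygen's involvement is only inferred, so let your own three-condition comparison decide.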